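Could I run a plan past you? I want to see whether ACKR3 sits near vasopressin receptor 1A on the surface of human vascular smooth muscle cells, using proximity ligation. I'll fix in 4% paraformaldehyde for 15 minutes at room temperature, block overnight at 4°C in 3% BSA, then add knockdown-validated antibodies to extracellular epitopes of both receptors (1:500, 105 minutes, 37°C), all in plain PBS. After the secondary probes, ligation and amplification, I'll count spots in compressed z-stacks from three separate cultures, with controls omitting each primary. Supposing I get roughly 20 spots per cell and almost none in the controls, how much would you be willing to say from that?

If the conclusion proved wrong despite clean controls, I would look first at fixation. Paraformaldehyde can make some cells leaky, much ACKR3 resides in endosomes, and neither primary omission nor compressed stacks would expose internal signal. However, extracellular epitopes of internal receptors face the vesicle lumen, so both primaries would have to cross two membranes without detergent. Any detergent in later kit buffers arrives after the primaries have bound and been washed. Leakage might add a few spots, but is unlikely to supply most of 20 per cell. Inspecting the original slices would be a cheap check.

The other blind spot is chance proximity. Omitting a primary shows that the probes are quiet, but two receptors sharing a membrane will sometimes be neighbours anyway. That could contribute substantially if they are abundant, although it limits a claim of specific association rather than one of nearness.

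I would be willing to say that some ACKR3 and vasopressin receptor 1A molecules lie within roughly 40 nm of each other, most likely at the cell surface. I would not infer direct binding or equate spots with numbers of complexes. To claim preferential association, add an unrelated surface protein of similar abundance as a comparison partner.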